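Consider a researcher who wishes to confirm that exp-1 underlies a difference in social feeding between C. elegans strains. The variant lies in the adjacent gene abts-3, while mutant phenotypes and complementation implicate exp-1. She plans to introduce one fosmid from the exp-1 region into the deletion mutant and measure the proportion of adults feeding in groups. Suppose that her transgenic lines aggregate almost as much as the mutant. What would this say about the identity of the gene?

Such a result would leave exp-1 standing. A fosmid seems generous beside a small gene, yet neither WRM0620bF02 nor WRM066cE09 effectively rescues this mutant's social behavior alone. Together they span 70 kb, reaching far beyond the mapped interval, and correct both aggregation and bordering. Stopping at one clone thus risks discarding the correct gene.

The pair may supply remote regulatory sequences or a context that resists silencing. It also carries double the fosmid DNA and additional genes, so its success does not establish that the full length, or both flanks, are required.

At other loci, short transgenes remain the starting point. When one fails against good genetic evidence, the next test sets a single fosmid, bearing the untagged gene and interval, against a wider overlapping pair. Gene dose, total DNA and marker are held equal, and at least three independent lines of each are scored.

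For exp-1, a working formula exists. The researcher should keep her candidate and co-inject both clones, each at 10 ng/µL, with 4.5 ng/µL Pelt-2::GFP.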